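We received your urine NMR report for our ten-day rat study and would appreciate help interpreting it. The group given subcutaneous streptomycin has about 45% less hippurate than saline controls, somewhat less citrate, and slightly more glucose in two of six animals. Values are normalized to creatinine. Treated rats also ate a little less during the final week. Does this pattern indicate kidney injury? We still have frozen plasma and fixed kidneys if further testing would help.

This pattern does not establish kidney injury, although mild proximal tubular injury is possible and worth checking in your stored samples. Streptomycin can damage the tubules, but it is among the least nephrotoxic aminoglycosides.

Lower food intake is the simplest explanation for the citrate and may explain part of the hippurate, since both commonly fall when rats eat less. Repeated antibiotic dosing can also lower hippurate in rats, even by injection, so this fall is weak evidence of kidney injury. Hippurate depends on both gut bacteria and host glycine conjugation. With subcutaneous streptomycin the effect may be systemic, but the route alone does not exclude a bacterial contribution. The glucose is the most suggestive finding, because it can reflect impaired tubular reabsorption, though a small rise in two animals is not conclusive.

We suggest the following, in order of value:

1. Have kidneys from both groups examined blind with H&E and PAS staining, looking for proximal tubular vacuolation, brush border loss, necrosis and regeneration. Note afterward whether the two rats with raised glucose are the most affected.
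2. Measure plasma glucose, creatinine and urea. Urinary glucose with normal plasma glucose points to the tubule. Normal creatinine and urea would not exclude mild injury.
3. If urine remains, measure KIM-1 and clusterin or albumin, which are more sensitive. Otherwise, KIM-1 staining of the fixed kidneys is a good substitute.
4. Review the existing spectra for increased lactate, alanine and other amino acids in those two rats, which would support a tubular leak. Check also for feed in the collections, which can add sugars.
5. Recalculate the results as amounts excreted per collection if volumes were recorded, or with probabilistic quotient normalization, since creatinine excretion can itself change. Then plot hippurate and citrate against food intake.
6. If the hippurate remains unexplained, measure plasma bile acids. Lower secondary bile acids would support a bacterial effect, especially if taurine-conjugated primary bile acids rise, though that rise can be absent.

Tubular lesions or raised injury markers, especially in the same two rats, would support early kidney injury. If both are normal, we would report a metabolic change probably related to reduced intake and the antibiotic itself, with no evidence of renal damage. Any repeat study should include pair-fed controls, a predose urine collection and feces for drug levels and bacterial composition.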